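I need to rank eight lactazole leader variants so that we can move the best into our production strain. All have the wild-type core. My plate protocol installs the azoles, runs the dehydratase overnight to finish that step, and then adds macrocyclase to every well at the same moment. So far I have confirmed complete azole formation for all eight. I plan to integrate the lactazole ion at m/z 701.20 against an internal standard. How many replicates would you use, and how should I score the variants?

Change the order of addition before you spend anything on replicates. While the macrocyclase is absent, the dehydratase can convert all five free core serines, even with the azoles correctly installed. Your main product should be Dha4-lactazole, 18 Da light, at m/z 692.20. You would be ranking a minor product, and a leader that supports poor dehydration might even come first.

Simply moving the macrocyclase into the dehydratase step will not fix this. With azoles preinstalled, that schedule mainly leaves one required dehydration undone, giving a product 18 Da heavy.

1. Start fresh wells with unmodified precursor and all enzymes together, each at 1–2 µM. Include 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, and incubate overnight at 25 °C. Three independent reactions per variant, plus wild type, are a reasonable start.
2. Run wild type under both staged schedules as controls. In your original schedule, measure the linear peptide before cyclization, allowing 20.026 Da per azole and 18.011 Da per dehydration. Expect dehydration to remove about 90 Da, where the native pattern removes 72 Da. Consider threonines if further losses appear.
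3. Calculate each neutral macrocycle as modified precursor minus leader amide minus 18.011 Da, using each variant's own leader mass.
4. Integrate the doubly charged ions at 692.20, 701.20 and 710.21 with windows of about 0.1 m/z. Extract each leader amide too, and scan about ±100 m/z around each quadruply charged precursor to see where weak variants stall.
5. Place abnormal dehydrations by MS/MS, and verify the native peak's retention time and fragments against authentic lactazole.
6. Rank by native area divided by internal standard area, reporting the neighboring products alongside it.

The likely cause is a race between dehydration and ring closure, though the evidence is indirect. Leader changes could shift that balance, so keep all three traces for every well and confirm your leading candidates in the strain.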